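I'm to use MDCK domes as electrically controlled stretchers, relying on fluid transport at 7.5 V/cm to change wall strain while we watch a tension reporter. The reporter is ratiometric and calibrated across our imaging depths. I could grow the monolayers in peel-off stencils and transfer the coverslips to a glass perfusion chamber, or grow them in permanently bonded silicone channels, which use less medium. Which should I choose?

Signal loss with height would be the standard objection, but the depth calibration covers that. What bothers me is that my control knob acts on the device's mounting too. An input that drives two processes can produce the opposite of the intended output if the second one wins.

My mounting is the monolayer, which will migrate under this field and probably pull the dome rims open. I would get slackening domes, decide that the field pumps fluid out, and abandon a stretcher that might work.

These domes inflate when partial PI3K inhibition stops the migration. That makes dependable drug delivery the deciding issue, and silicone can absorb the inhibitor, LY294002. I'll take the glass chamber and peel off the stencils first.

I'll titrate on flat sheets around 25 µM, remembering that 50 µM can drive them the other way, then preincubate for an hour and perfuse at the stalling dose. Drug-treated shams will show what the inhibitor does to volume and the reporter by itself. Because stalling can be patchy, I'll map velocity around each dome and use only those whose surroundings stay within a limit set from sham motion.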